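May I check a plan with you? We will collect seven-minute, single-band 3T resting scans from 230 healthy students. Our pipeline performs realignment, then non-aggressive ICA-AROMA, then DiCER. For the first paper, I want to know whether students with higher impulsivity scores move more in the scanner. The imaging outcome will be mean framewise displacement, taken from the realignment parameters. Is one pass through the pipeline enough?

Yes, one pass is enough. Rerunning identical scans changes cohort results when those results come from data cleaned by ICA-AROMA, such as motion-connectivity correlations or connectivity-based predictions, and DiCER widens the differences. Your outcome comes from realignment, which finishes before either step begins, so neither can alter it.

Calculate framewise displacement from the six realignment parameters and average it within each student. Then regress that average on impulsivity with your planned covariates, and report the coefficient and its usual confidence interval from the one pass.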